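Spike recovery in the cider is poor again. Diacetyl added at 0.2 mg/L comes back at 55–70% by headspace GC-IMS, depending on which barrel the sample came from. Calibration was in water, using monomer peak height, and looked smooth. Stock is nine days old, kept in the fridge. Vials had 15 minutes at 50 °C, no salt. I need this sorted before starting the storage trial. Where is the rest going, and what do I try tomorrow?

Most of it is probably still there, with its signal suppressed by ethanol and other cider volatiles competing for charge. Water standards cannot correct for that. Sulfite binding comes next and would explain the barrel differences, followed by live yeast reducing the spike.

Tomorrow, use your worst barrel and fresh stock, although stock age cannot explain differences between barrels.

1. Compare 0.2 mg/L in water and in ethanol at cider strength, adjusted to cider pH with malic acid. A similar shortfall means you need matched standards.

2. Run spiked and unspiked cider, neat and diluted fivefold if sensitivity allows. If recovery improves, adopt the dilution. Convert heights to concentrations before subtracting, because the monomer response flattens as dimer forms.

3. Compare a fresh spike with one held sealed for two hours, in both untreated and cold-centrifuged, filtered cider. Loss only in untreated cider means yeast, so clarify at sampling.

4. Measure sulfur dioxide across the barrels. If recovery falls as it rises, suspect binding, and decide whether the trial needs free or total diacetyl.

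If recovery stays outside 80–120%, use three-level standard addition within the linear range, or fall back on o-phenylenediamine derivatisation with HPLC. Keep incubation identical throughout the trial, because warming converts acetolactate into extra diacetyl.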